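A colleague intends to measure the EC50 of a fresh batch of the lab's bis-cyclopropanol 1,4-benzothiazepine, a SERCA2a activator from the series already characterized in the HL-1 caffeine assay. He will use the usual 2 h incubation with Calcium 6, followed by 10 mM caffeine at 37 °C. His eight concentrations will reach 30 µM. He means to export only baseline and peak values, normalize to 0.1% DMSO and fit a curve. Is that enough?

**Review.** The question to ask of any peak-only analysis is whether the treatment also changes how long the signal lasts. CDN1163 does so in this very assay: as its dose goes up, the peak grows and half-decay extends from a few seconds to roughly a minute. Height alone describes that response incompletely. An activator from an unfamiliar series would also need its decay measured, because neither pattern could be assumed.

His compound, though, belongs to the cyclopropanol series that raises the peak while half-decay remains at a few seconds up to 50 µM. His top concentration of 30 µM lies inside that range, and he is keeping the cells, dye, incubation and caffeine challenge under which that behavior is known. His denominator is DMSO, so no prolonged reference response enters the calculation either. Whatever explains the CDN1163 tail has no bearing on this curve.

The plan is sufficient as written. He should subtract each baseline from its peak, divide by the mean vehicle amplitude, fit the ratios against log concentration and report the cellular EC50.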